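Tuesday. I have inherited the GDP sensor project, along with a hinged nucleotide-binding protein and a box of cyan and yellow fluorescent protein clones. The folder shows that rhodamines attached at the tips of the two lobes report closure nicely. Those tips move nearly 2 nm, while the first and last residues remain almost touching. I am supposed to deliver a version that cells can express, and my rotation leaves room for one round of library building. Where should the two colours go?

My instinct is to copy the rhodamine positions, but tolerating a dye tells me little about tolerating a 27 kDa barrel. Two barrels could stop the protein folding or shutting.

Are the ends really useless, then? Transfer depends on angle as well as distance, since R0^6 scales with κ². A slight twist on closure could be enough. That mechanism is unproven and the supporting experience is limited, but terminal fusion is my better bet, and screening will test it.

I will keep the binder whole and put cassettes on both ends. Five donors against five acceptors, counting native forms and circular permutants, makes 25 constructs. I cannot predict the winners, so I will make them all.

I want full spectra with and without GDP, showing one peak reliably rising as the other falls. Then I will vary each linker through three, five and seven residues and look for a reversible donor lifetime shift.

Fusion might change selectivity, so I need GTP and GDP/GTP titrations before calibrating in cells. Exposed loops away from the pocket remain my reserve.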